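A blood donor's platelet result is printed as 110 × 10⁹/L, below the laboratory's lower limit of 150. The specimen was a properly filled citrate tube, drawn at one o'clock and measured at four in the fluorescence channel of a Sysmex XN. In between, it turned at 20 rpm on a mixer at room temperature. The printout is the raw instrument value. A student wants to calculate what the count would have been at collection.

The decisive detail is that citrated blood was kept moving for three hours. To see how to allow for this, follow the platelets from the vein to the printout.

1. Let F be the fresh citrate count, expressed per liter of undiluted blood. Nine parts blood join one part citrate, so an immediate reading would be approximately F / 1.1.

2. During the wait, some platelets stick together and cease to be counted individually, even by fluorescence. If the fractional loss is L, the printed value is M = (F / 1.1) × (1 − L).

3. Rearranging gives F = 1.1 × M / (1 − L). Omit the 1.1 whenever a result already includes it.

4. Choose L to match the anticoagulant, delay, agitation and counting mode. This choice matters most. Undisturbed citrate loses about 15% in three hours, but even gentle rotation roughly doubles that. With fluorescence counting, expect a rotated tube to be down about a tenth at 15 minutes, a quarter at two hours and 30% at three. The early drop is steep, so L cannot be scaled in proportion to time.

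5. Substitute L = 0.30. Then F = 121 / 0.70, or approximately 173 × 10⁹/L, which is probably normal. A generic 15% allowance would give 142 and leave the donor looking thrombocytopenic.

6. Consider what F represents. Fresh citrate can itself read about a tenth lower than EDTA, so the circulating count may exceed this estimate.

7. State the uncertainty. L is a typical value with a narrow evidence base, and individuals depart from it substantially. Record 121 as the dilution-corrected result and about 170 as an estimate, then verify with a new, promptly counted specimen.

For that specimen, make L as small as possible. EDTA barely changes with rotation and is the first choice unless the donor's platelets clump in it. Magnesium sulfate works if kept upright and still, but loses about as much as citrate when rotated.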